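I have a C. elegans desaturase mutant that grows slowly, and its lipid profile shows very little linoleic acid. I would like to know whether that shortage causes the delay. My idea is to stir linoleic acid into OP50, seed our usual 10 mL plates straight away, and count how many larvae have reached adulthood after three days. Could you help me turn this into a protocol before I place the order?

Order methyl linoleate. When a lipid goes into the food just before seeding, the free acid can fail at a dose where its methyl ester rescues, so you could wrongly dismiss the shortage as irrelevant. The ester is presumed to cross membranes better, although that is unproven. Sodium linoleate dissolves more easily, but it becomes the same species as the free acid in buffer and may fail too.

1. Dissolve high-purity methyl linoleate in ethanol at 100 mM, which is about 29.4 mg/mL. Store it frozen under inert gas.
2. Begin at 50 µM, calculated over the agar. Stock volume equals target concentration × agar volume ÷ stock concentration, so each of your plates needs 5 µL. Basing the dose on a 200 µL lawn would give fifty times too little.
3. Mix the stock into the OP50 and seed immediately. Include a lower and a higher dose, such as 25 and 100 µM, because your phenotype needs its own titration.
4. Seed vehicle plates, and bring every condition to the same ethanol volume. Keep cholesterol constant as well.
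5. Add synchronized mutant and wild-type larvae to separate plates, and score adults at the same time and temperature. Repeat on independent days, and be prepared for partial rescue.
6. If growth does not improve, wash the worms and measure linoleate or its products before accepting the negative result.

Direct evidence for the ester's advantage is narrow, and it may not extend to every lipid. You can check it in your mutant by adding plates with the free acid at a matching dose.

If the ester does restore growth, you can conclude that supplying linoleate relieves the delay. The active molecule could still be something the worms make from it.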